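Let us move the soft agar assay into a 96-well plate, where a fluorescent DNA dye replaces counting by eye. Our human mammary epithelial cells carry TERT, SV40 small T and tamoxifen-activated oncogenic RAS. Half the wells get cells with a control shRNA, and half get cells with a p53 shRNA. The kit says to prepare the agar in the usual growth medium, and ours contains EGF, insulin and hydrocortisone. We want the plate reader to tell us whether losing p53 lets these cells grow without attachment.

Leave out the EGF, insulin and hydrocortisone for the first three days, with RAS switched on. If you supply them throughout, cells with intact p53 can form colonies too, and the dye will report two similarly bright sets of wells. A short deprivation holds back the controls, possibly by creating a stress that engages p53, while the knockdown cells go on to grow.

So wash your cells in unsupplemented medium, and make the base, cell layer and overlay with inducer but none of the three supplements. On day 3, feed with complete medium and inducer, and repeat every two to three days. Pipette identical volumes, because the agar dilutes whatever you add.

This timing comes from one mammary cell system, so check it on your first plate. Run both lines under both feeding schedules, include uninduced wells, and confirm under the microscope that the signal comes from colonies. You want dim controls and bright knockdowns. Call the result p53-dependent colony formation after transient supplement deprivation, since stress tolerance may contribute to it.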